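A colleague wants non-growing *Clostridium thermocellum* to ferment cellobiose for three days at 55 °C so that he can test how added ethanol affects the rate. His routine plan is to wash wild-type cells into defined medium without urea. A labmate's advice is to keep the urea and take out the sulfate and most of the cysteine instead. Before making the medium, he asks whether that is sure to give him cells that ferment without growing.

His original plan would confuse ethanol inhibition with starvation. Even without added ethanol, washed wild-type cells lacking nitrogen give out after about a day at 55 °C, having used only around half of 5 g/L cellobiose.

Yes, limiting sulfur stops growth while fermentation continues. The rate does fall, quickly at 55 °C, and the advice isn't founded on a paired test showing that it outlasts nitrogen omission.

He should retain urea, omit sodium sulfate and sulfide, and bring cysteine down tenfold to 0.01 g/L in thoroughly deoxygenated medium. After washing anaerobically, he should inoculate at an OD600 of about 0.6 to 0.7 and wait about one doubling for the plateau. Added ethanol increases glucose release, so sugar disappearance alone would flatter the treated cells. For each interval, he needs moles of cellobiose consumed minus half the moles of glucose released.

Urea-free bottles from the same washed culture, with similar OD at arrest and ample sugar in both sets, will show which method lasts. He should proceed with sulfur limitation and, if both sets fade with sugar remaining, shorten the run or move to 45 to 50 °C.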